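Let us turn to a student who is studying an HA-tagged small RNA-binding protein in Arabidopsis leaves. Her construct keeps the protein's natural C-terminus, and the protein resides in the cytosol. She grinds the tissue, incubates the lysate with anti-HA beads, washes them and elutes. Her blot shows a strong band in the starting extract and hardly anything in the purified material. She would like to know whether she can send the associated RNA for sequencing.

You may remember a case in which we forgive a faint band. When an HA fusion is directed into plant peroxisomes, it can deposit plenty of RNA while little of the protein remains detectable there. The organelle membrane keeps the RNA enclosed even after its carrier lets go.

Now look at where her protein lives. It is cytosolic, and she has purified it on beads. There was no import step, and there is no compartment holding previously delivered RNA. Specific recovery of RNA depends on capturing the protein, so her weak band means what you would normally think it means. The pull-down or the elution worked poorly.

She should hold off on sequencing and blot known proportions of the input, the unbound fraction, the eluate and the boiled beads. If the protein stayed unbound, she should check bead capacity and tag accessibility. If it stayed on the beads, she should improve the elution. Once she recovers it well, with a clean control from untagged plants, she can prepare her libraries.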